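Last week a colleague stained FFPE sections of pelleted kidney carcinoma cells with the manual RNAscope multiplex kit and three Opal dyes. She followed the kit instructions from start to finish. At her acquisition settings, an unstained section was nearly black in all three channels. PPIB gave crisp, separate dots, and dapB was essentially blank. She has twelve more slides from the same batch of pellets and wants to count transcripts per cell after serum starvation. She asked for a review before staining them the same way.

Her procedure is sound, and she should repeat it unchanged.

Some FFPE material, including many kidney tumors, is so autofluorescent that it hides the dots. Such tissue calls for an alkaline peroxide photobleach after AMP3 and before the first HRP reagent, because bleaching ahead of hybridization impairs staining and bleaching after detection endangers the dyes. Her unstained section, however, is nearly black at the settings that show clear PPIB dots. There is no obscuring background to remove, and a bleach would only add handling and a chance of losing signal.

The remaining slides should go through the ordinary sequence:

1. Bake and deparaffinize the sections, keeping a PPIB slide and a dapB slide in the run.
2. Apply the kit's hydrogen peroxide block. It suppresses endogenous peroxidase, so it is needed however dark the sample looks.
3. Carry out target retrieval, draw the hydrophobic barrier and digest with protease, using the times that already worked.
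4. Hybridize the probes for two hours at 40 °C, then wash.
5. Apply AMP1, AMP2 and AMP3 in order, washing after each.
6. Go directly to the first channel's HRP reagent, Opal dye and HRP blocker, with the normal washes. Repeat for the other two channels.
7. Counterstain with DAPI and mount.
8. Image starved and fed cells at identical settings. Confirm that PPIB is still clear and dapB is still essentially blank, then count dots per cell.

If she later moves from cultured cells to resected tumors, she should look at an unstained section of that material before deciding how to treat it. These pellets need nothing extra.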